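Equal stress gene expression in warm and cold tissue digests might seem to prove that those genes were active in the animal. However, living cells respond to dissociation even on ice, so both RNA sequencing samples can carry the same artifact.

A weak signal between a regulatory protein and ribosomes can deceive too. Heavy treatment with the ribosome-stalling drugs meant to preserve their association can reduce it, probably by making cells halt translation initiation. Both measurements partly describe the cells' response to being prepared.

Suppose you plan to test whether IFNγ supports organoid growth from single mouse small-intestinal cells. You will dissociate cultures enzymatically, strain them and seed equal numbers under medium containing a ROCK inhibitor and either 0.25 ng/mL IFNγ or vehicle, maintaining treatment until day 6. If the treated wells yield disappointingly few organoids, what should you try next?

Look first at how closely the test follows a harsh preparation, because cells still coping with one insult may respond abnormally to another. Enzymatic dissociation matches the tissue digest or stalling drug, and apparent cytokine sensitivity matches the distorted signal. Counts may read low, leading you to abandon a usable dose. Unlike the drug, dissociation cannot be left out, so change the timing.

With mechanically broken mouse organoids, 0.25 ng/mL IFNγ impairs establishment when added immediately, but not after 90 minutes of recovery. Similar sensitivity in single cells is plausible, but their recovery time must be measured.

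1. Seed all wells from one suspension, keeping the ROCK inhibitor constant.
2. Dose immediately, or after 90 minutes or 24 hours without cytokine, with a vehicle for each.
3. Limit every exposure to about four days, since five can deplete stem cells.
4. Compare viable organoids per cell seeded, and adopt a delay that avoids loss. If none does, extend recovery or reduce the dose.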